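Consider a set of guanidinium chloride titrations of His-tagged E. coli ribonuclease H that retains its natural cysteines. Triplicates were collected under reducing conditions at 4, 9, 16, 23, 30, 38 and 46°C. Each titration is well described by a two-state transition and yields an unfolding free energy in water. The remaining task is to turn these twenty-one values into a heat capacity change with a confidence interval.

The decision that matters most is which temperatures enter the fit. ΔCp is read from the curvature of ΔG against temperature, and in wild-type RNase H the apparent ΔG stops declining below 15°C. Near 5°C, expect it to lie about 1 kcal/mol too high. Fitting everything therefore flattens the curve and makes ΔCp too small. A single cysteine is required for this behavior, yet reducing agent does not prevent it, and normal results from a cysteine-free construct offer no reassurance.

1. Confirm that at least five temperatures would remain for this exact construct if the coldest were lost. Here, 16 through 46°C suffice, given sound native baselines.

2. Verify that cold samples equilibrated overnight or longer. If warm samples aggregated, repeat them with shorter incubations, requiring midpoints at different times to agree within about 0.1 M.

3. Withhold the 4 and 9°C data and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, Ts marks peak stability, and ΔHs is the enthalpy of unfolding at Ts.

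4. Compare the withheld values with the extrapolation. Exclude them if they depart systematically by more than replicate and prediction uncertainty allow. As the cutoff is raised, a plateau makes ΔCp climb and then steady. Restore any cold points that agree, since they constrain curvature strongly.

5. Include a thermal midpoint as ΔG = 0 only after demonstrating reversibility, such as 80% recovery of the CD signal on cooling. The wild type fails this requirement at pH 5.5.

6. Resample replicates within each temperature and refit to obtain the interval. Because resampling misses model bias, also examine residuals and report the excluded range and ΔCp at each cutoff.

The plateau is attributed to a breakdown of two-state behavior, although its mechanism remains unsettled. It is not evidence of extra stability, and other proteins may deviate in another direction, at another temperature, or not at all.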